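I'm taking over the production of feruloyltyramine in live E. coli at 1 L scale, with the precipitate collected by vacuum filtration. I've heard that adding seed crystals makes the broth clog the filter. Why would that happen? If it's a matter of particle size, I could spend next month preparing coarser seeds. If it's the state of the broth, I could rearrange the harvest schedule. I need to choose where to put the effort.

Nobody has shown why. The observation itself comes from one run, with filtration judged qualitatively. Seeds might give finer particles, but cell debris or broth age could be responsible, in which case filtering promptly would matter more than leaving seeds out. So I can't justify a month on coarser seeds from a known mechanism.

What would I gain if they did work? Seeding removes the temporary spike in dissolved product, but respiration still drops when the feed starts, and I shouldn't expect a higher titer. That is little reward for the effort.

Fortunately, I can choose without knowing the cause. Omitting seeds costs nothing, and broth held at 4 °C for more than a couple of days can filter poorly, so the schedule deserves attention either way.

To reconsider later, I'd harvest seeded and unseeded cultures together and immediately time equal volumes through matching filters, accepting seeds only with good flow and a better titer. For now, I'll let the product precipitate unaided and move filtration to harvest day.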